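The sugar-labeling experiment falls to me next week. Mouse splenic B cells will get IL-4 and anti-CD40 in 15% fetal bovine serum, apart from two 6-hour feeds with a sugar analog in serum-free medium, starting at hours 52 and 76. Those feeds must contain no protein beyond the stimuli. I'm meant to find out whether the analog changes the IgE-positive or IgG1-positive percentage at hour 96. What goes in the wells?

The feeds need a glucocorticoid. Serum normally provides that activity, and without it for those twelve hours, a smaller share of these cells switches to IgE although IgG1 holds nearly steady. Against controls left in serum, I might wrongly blame the analog. I'd use 2% B-27 if protein were allowed, but here the answer is corticosterone or dexamethasone at 100 ng/mL. Analog and vehicle wells will all get both feeds, with the stimuli and 100 ng/mL corticosterone, followed each time by a wash and fresh serum medium.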